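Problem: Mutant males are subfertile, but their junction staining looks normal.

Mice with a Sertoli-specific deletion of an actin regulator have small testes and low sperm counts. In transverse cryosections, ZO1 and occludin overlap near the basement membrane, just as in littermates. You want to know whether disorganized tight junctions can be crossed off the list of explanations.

Explanation: They cannot be excluded yet. The junctional mesh runs parallel to the tubule wall, so sections catch it edge-on. Even a badly fragmented mesh can leave overlapping basal dots and arcs.

Remedy: Examine whole tubules from the surface.

1. Tease apart fresh, decapsulated mutant and littermate testes in PBS. Treat with 1 mg/ml collagenase for 5 minutes at room temperature.
2. Wash, then fix for 5 hours at 4°C in PBS with 1% paraformaldehyde and 2 mM CaCl₂.
3. Wash, permeabilize, block and stain for ZO1 overnight at 4°C. Wash, add secondary antibody, wash and mount.
4. Collect confocal stacks through the near junctional layer and make maximum-intensity projections. Leave out the far wall, which could fill gaps.
5. Look for connected borders versus fragments in several regions per mouse, since junctions change with stage.

If littermates also look fragmented, suspect handling or staining. Germ cell loss may alter the pattern, and sensitivity to mild defects is unknown. Continuous ZO1 does not prove sealing, which needs a tracer test.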